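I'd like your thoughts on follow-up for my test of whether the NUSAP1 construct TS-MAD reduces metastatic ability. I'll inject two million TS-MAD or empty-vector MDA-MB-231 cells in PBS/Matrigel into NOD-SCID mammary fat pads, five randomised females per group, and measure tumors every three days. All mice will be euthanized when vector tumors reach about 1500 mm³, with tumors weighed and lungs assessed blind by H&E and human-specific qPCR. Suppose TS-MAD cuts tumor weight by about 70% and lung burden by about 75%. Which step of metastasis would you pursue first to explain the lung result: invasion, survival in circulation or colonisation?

Before choosing a step, I want to compare the two reductions. TS-MAD leaves 30% of the tumor weight and 25% of the lung burden, so lung burden per gram of tumor is about 0.25/0.30, or 83% of control. With five mice per group and variable lung measurements, that is unlikely to be distinguishable from no change.

If I imagine months of invasion assays finding nothing, I trace the failure to the shared endpoint. All mice are killed on the same day, so the TS-MAD lungs have been seeded from smaller tumors. Empty vector, blinding and agreement between histology and qPCR can confirm that the lung difference is real, but cannot separate fewer source cells from poorer metastatic ability. Shedding need not scale exactly with weight, but simple proportionality already explains nearly the whole result.

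I also expect a construct that slows growth in the fat pad to slow growth in the lung. That would reduce human DNA and visible lesions even if equal numbers of cells arrived and survived.

So I would not pursue any of the three yet, because reduced growth is the likeliest explanation and a specific metastatic defect has not been shown. I would first measure proliferation and apoptosis in the existing tumors and lung lesions, and score lesion number separately from size. Then I would resect primaries at matched size and assess lungs after an equal interval, allowing for the longer time TS-MAD tumors have had to seed. Only if a deficit remained beyond that expected from slower growth would I use circulating cell counts and a tail-vein time course to locate the step.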